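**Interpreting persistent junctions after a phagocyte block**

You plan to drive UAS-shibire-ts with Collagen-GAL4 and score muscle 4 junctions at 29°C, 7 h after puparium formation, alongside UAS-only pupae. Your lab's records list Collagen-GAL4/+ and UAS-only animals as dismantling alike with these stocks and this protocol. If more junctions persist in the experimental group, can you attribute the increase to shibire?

**What to consider.** A UAS-only control misleads when the driver stock adds arrest of its own. The glial driver repo-GAL4 does this: without shibire, half or more of muscle 4 junctions remain at 7 h and 29°C. Work on glial requirements with that line must be judged against driver-only pupae.

Your driver is Collagen-GAL4, and you already know that it matches the UAS-only control under the conditions you will use. It adds no arrest to subtract, so the planned comparison gives the right answer.

**What to do.** Rear the experimental and UAS-only crosses side by side at 18°C. Move white pupae to 29°C, dissect at 7 h, and score coded preparations from several animals in each group. Work out the proportion of persistent junctions per animal, then compare the groups. Mention the existing match between the controls in your methods.

**How to read the result.** If persistence is clearly greater in the experimental animals, attribute the increase to shibire in Collagen-GAL4-expressing cells. Go ahead with the two crosses you planned.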